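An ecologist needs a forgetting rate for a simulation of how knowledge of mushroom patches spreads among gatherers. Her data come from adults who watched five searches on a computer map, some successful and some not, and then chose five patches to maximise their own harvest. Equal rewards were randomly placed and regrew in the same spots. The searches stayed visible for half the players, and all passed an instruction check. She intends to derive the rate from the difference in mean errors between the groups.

**1. How could this mislead the simulation?**

Hiding searches can make a minority repeat them all, including failures. She would model these players as losing locations they actually pass on intact.

**2. What should she do first?**

She should identify players who exactly copy at least half their imperfect demonstrations, compare their prevalence between groups, and recompute the gap without them.

**3. What if the gap mostly disappears?**

She should model copiers separately. Because hiding affects who copies, the remaining gap is only descriptive, so her forgetting rate needs direct tests of location and outcome recall.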